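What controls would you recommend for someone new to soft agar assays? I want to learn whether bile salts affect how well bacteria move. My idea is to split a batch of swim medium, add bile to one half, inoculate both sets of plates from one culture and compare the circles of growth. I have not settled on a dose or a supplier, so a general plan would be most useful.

Your most valuable control contains no bacteria. Bile salts can reduce the firmness of 0.3% agar at doses as modest as 0.1%, and the circles can come out larger on those plates. Splitting one batch therefore does not ensure comparable gels, and a larger circle does not establish better swimming.

Whichever product and dose you choose, including a lower one, hold blank plates with and without it at your incubation temperature. Lay matching small beads on them and compare how far they drop in the same time.

With no difference, proceed as planned. With a deeper drop in bile, the first remedy to attempt is more agar in that medium, until the beads agree. Then inoculate the plain, original bile and reinforced bile plates side by side. Never pick the agar level by circle size, which would adjust away your result.

Also measure growth rates, and record swimming speed and the fraction of moving cells in broth with and without bile. Say "more motile" only when those measurements agree, and otherwise say "spread further".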